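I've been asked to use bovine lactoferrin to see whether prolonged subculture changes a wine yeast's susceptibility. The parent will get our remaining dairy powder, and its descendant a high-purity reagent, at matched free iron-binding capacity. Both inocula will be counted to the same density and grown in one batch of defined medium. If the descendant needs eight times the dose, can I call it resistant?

Unequal inocula would be the usual objection, but counting covers that. What bothers me is that strain and supply change together. Equalising one measure of two preparations leaves their other contents unequal, and the biology gets the blame. Virus stocks matched for infectious dose can likewise make one strain seem feeble, probably through uncounted defective particles.

My uncounted component is fragmented protein, and a more intact reagent would make the descendant look falsely resistant. Matching capacity doesn't match potency: intact lactoferrin can be about 16-fold weaker than fragment-rich powder even after iron stripping, probably owing to those fragments. Neither dialysis nor reversal by iron would exclude them.

I'll profile both products by SDS-PAGE, including a 100 μg lane, and test both strains against each, untreated, depleted and loaded. Resistance will require a gap exceeding twofold with the same preparation.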